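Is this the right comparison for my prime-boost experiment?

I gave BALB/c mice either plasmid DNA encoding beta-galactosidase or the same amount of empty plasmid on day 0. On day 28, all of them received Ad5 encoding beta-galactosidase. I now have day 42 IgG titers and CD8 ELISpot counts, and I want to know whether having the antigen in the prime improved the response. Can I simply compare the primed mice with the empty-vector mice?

Best answer: Yes, that comparison answers your question.

An empty-vector prime causes trouble when it is an adenovirus and the same adenovirus delivers the later vaccine. Mice that have already met Ad5 usually make weaker antibody and CD8 responses to whatever it next encodes, so the control drops and the prime looks better than it is. Such experiments need a buffer-first group as the main comparator. Reports are mixed, so anyone dosing Ad5 twice should check the direction by comparing empty-first with buffer-first mice.

Your first injection, though, was plasmid DNA. It has no adenoviral capsid, and both groups met Ad5 for the first time on day 28. Neither had a head start on anti-Ad5 immunity. The empty plasmid also matches any innate stimulation from the DNA, which is what you want when asking about the antigen.

Log-transform the titers, subtract the empty-plasmid mean from the primed mean, and calculate a Welch 95% confidence interval. Back-transform to report a geometric mean ratio. Compare the background-subtracted ELISpot counts separately. You need no additional mice.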